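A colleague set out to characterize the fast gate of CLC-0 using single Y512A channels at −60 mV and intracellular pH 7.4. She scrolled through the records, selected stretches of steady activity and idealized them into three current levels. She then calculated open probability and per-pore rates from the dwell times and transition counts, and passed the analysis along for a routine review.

The selection of active stretches needs revising. Although Y512A is used to suppress inactivation, its slow gate closes often in these conditions. Closures shorter than 200 ms easily survive selection by eye and get charged to the fast gate. By calculation, if they make up a tenth of the retained time, a true open probability of 0.6 reads as 0.54 and the opening rate falls by about a fifth. The closing rate hardly moves, so it gives no warning.

She should display the cumulative distribution of zero-current dwells with a logarithmic vertical axis. Its initial slope gives the fast time constant τ₀, and a tail above that line reveals slow closures. All zero-current events beyond 5τ₀, typically 50 ms, should leave both the time totals and the transition counts before she recalculates. This costs under 1% of genuine fast closures.

She can then compare her opening rate with the number of steps from one to two open pores divided by the time at one. If that ratio is clearly larger, contamination persists, and she should model inactivated states explicitly or switch to the cleaner C212S.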